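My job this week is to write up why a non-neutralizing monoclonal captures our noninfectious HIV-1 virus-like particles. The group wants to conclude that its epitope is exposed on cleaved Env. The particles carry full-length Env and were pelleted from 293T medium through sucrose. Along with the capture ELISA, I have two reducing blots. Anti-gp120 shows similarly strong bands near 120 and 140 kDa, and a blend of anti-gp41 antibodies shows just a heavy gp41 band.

The usual argument would be that the blend sees no gp160, so both bands are gp120, so our monoclonal must bind cleaved Env. The first inference is unsafe. Even many anti-gp41 antibodies together can stain the free subunit and miss precursor, which may run at 140 kDa. About half our Env could be uncleaved, and that could account for the capture.

I'll start with the test that carries most weight, an antibody to the membrane-proximal external region. If our strain has the 2F5 epitope, I'll probe a sister blot at 2 µg/ml, including Env-free particles and authentic gp160. I need only faint specific reactivity at 140 kDa, with none at 120, to favor precursor. I won't interpret an empty lane unless a similar load of gp160 is visible.

Then I'll denature and reduce an aliquot, take PNGase F digestion to completion, and detect with anti-gp120. Two glycoforms should collapse to about 60 kDa, while gp120 plus precursor should give about 60 and 90. Endo H won't do, as both could end up around 90.

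I'll also run GNA and AAL blots at about 2 µg/ml. GNA favoring the top band would fit immature precursor glycans. AAL may favor the bottom one or bind both. Different sugars would not mean that the bands share a polypeptide.

With the bands assigned, I can estimate cleavage as lower/(lower + upper) from background-corrected, unsaturated anti-gp120 signals, leaving anti-gp41 out of it. Shedding, transfer and antibody binding make that a rough figure.

If precursor is supported, I'll write that the preparation is mixed and the ELISA cannot identify which form is bound. Some precursor could also be on co-pelleted vesicles. The basis for this antibody problem is slim and its cause unknown, so I'll rely on our own checks and still call the assignment probable.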